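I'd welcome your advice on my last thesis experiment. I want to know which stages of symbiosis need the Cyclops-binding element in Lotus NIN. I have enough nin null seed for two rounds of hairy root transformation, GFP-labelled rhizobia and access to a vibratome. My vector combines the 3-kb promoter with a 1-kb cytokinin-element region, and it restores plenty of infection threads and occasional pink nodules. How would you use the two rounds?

Reclone the enhancer before you sow anything. Take about 5 kb, made up of the 472-bp core, some 2.4 kb on its upstream side and 2.2 kb downstream. Plentiful threads can hide weak nodule rescue, and you should expect only about half as many root systems to bear infected nodules with 1 kb as with 5 kb. On that weak base, your mutation would erase nodules that the longer enhancer can support.

Use round one to compare both lengths with the promoter intact, alongside wild-type and empty-vector controls. Score each stage as a fraction of transgenic root systems. Few lengths have been tested, so verify that the long version comes closest to wild type throughout.

Use round two for intact versus mutated promoters on that backbone. Count all nodules, count those containing GFP bacteria, and section examples to confirm. Loss of root hair threads with uninfected nodules remaining would show that organogenesis can proceed without the element.

In your thesis, limit the infection requirement to the transgene, since some threads survive deletion of the native site.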